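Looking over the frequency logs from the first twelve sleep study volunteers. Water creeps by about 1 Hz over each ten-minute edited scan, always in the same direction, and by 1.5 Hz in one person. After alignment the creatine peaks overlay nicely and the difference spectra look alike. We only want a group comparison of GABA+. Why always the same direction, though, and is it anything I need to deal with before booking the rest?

That drift is normal and small, so go ahead and book the rest.

The direction is consistent because the cause is almost certainly thermal. Running the gradients warms the steel passive shims in the bore, which slightly changes their magnetisation and therefore the field. Every volunteer gets the same protocol, so you catch the same part of the warming curve each time, or the cooling curve if a demanding sequence came first. Head movement tends to give jumps or irregular changes that differ between people.

At 3 T, 1 to 1.5 Hz is only about 0.01 ppm. Drift can cause imperfect subtraction, but your overlaid creatine peaks and consistent difference spectra indicate that alignment has handled that. It can also move the editing pulses off target, which alignment cannot undo, but those pulses are tens of hertz wide, so the effect on GABA+ is small beside the differences between people. Keep the 1.5 Hz volunteer in.

For the remaining sessions, a few habits will keep things this way:

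- Keep the protocol, scan order and processing unchanged, so the first twelve stay comparable.
- Avoid slots straight after someone else's long fMRI or diffusion session, or allow about half an hour for cooling, since these can cause much larger drift.
- Check that the centre frequency is set just before the edited scan, so the editing pulses start on target.
- Interleave the groups across dates and match their time of day, which matters in a sleep study anyway.

I'd take a closer look at any scan with a sudden step, drift beyond roughly 5 Hz or a sharp choline residual at 3.2 ppm in the difference spectrum. Otherwise, just save the logs and report the mean and range of drift for each group, which is what a reviewer will want to see.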